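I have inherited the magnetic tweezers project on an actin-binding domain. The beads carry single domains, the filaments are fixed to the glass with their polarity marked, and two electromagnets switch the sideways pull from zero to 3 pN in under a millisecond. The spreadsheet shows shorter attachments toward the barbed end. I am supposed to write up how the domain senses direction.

These lifetimes could reflect how the force arrived. Abrupt loading can create asymmetry that vanishes under gradual loading, possibly by changing how the bond breaks. The evidence is narrow, so I need to check this domain, and more switching events won't do that. Using the same preparation, I'll raise the force from zero at about 5 pN/s. For each direction, I'll calculate the release rate k(F) = r(F)p(F)/S(F) from the measured loading rate, rupture-force density and surviving fraction, respectively. If those curves disagree with the switching rates, I'll report the asymmetry as protocol dependent.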